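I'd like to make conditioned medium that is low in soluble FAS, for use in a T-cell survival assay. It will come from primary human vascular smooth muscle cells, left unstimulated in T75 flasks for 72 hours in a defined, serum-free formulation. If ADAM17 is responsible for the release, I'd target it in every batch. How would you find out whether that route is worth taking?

Serum proteins carried into the T-cell assay would be the usual concern, but your formulation has no serum. What matters more is that you need to suppress something that trickles out over days. People generally try a chemical blocker first, and when the product keeps coming they blame the choice of target, although the blocker may simply be a poor test of it.

Your cells invite that mistake. Even with daily replacement, 10 µM BB-94 or 50 µM GM6001 leaves most of their FAS release running, whereas depleting ADAM17 clearly lowers it. The discrepancy is unexplained. A drug pilot could talk you out of a workable route.

Since failure of those compounds can't rule out ADAM17, base your decision on stable knockdown. Transduce with two independent lentiviral shRNAs and a non-targeting control. Allow 48 hours each for expression, puromycin selection and recovery, then collect in fresh, puromycin-free medium. Blot for ADAM17 before and after collection. For corroboration, overexpress TIMP-1, TIMP-2 and TIMP-3 in separate pilot wells, where only TIMP-3 should inhibit. Scale up if both shRNAs bring soluble FAS per cell low enough for your assay.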